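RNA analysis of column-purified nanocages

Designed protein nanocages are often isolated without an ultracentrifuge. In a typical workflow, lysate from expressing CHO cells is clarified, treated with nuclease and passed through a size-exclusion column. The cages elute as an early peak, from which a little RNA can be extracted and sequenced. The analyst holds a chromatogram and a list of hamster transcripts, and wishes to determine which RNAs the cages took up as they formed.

A column fraction contains all material that elutes in that volume, whether or not it belongs to the product. Large cellular complexes may emerge with the cages and shelter RNA from digestion. When the cages carry little, such material can account for most reads. Coelution and nuclease resistance therefore cannot identify cargo.

The decisive step is to run a matching lysate that lacks cages. Begin with equal numbers of producing and mock-transfected cells, preferably on three separate occasions. Use the same digestion, column and load volume, cleaning the column between runs. Collect the mock over precisely the elution window of each cage peak, even where absorbance is flat. A buffer injection or unfractionated RNA cannot serve this purpose. Extract and sequence both sets identically, and record absolute yields.

Next, estimate each transcript's enrichment as its counts per million (CPM) in the cage fraction divided by its CPM in the mock, testing the counts with a package such as edgeR. Sensible initial criteria are CPM above 1 in two or more samples, a ratio of eight or more, Benjamini–Hochberg adjusted p under 0.01 and mean cage log2 CPM over 0.5. Tighten these if mock replicates produce hits against one another.

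Because CPM expresses only proportions, confirm candidates and rRNA by RT-qPCR on equal fraction volumes. Sequence total RNA from both cultures before claiming selectivity, as candidates may simply be abundant or induced. Inspect both fractions for cellular complexes by electron microscopy, and classify at least 100 cages per preparation as full, empty or indeterminate. Repurify the peak and watch for a sharp loss of RNA per unit of cage protein, which suggests carryover. Finally, test enclosure by disrupting both cage and mock samples and digesting again.

RNA without enrichment is indistinguishable from background, although random capture is not excluded. This reasoning extends limited evidence from gradients, so measure the background for every column and cell line.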